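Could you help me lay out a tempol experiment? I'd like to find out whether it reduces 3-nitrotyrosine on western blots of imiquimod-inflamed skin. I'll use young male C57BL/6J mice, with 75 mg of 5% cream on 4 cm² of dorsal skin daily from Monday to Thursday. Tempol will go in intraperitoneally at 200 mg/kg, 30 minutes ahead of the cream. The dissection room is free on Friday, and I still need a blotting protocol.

Book the room for Thursday. Tempol lowers this signal within 30 minutes, but a day later it has climbed back to the diseased level. Friday's skin could miss the entire effect, even though the daily injections reduce macrophage influx and discomfort behaviors.

1. Set up healthy mice, imiquimod mice given saline, and imiquimod mice given tempol. Use one injection schedule for both diseased groups. If you also care about persistence, add a tempol group and a saline group for collection at 24 hours.

2. Take skin about 30 minutes after Thursday's injection. Stagger the injections so that no mouse waits longer than another, match the time since cream application, and snap-freeze each piece straight away.

3. Homogenize in 50 mM Tris pH 6.8, 10% glycerol and 2% SDS, with protease and phosphatase inhibitors added.

4. Load 50 µg per lane, placing healthy skin beside both 30-minute groups, and prepare a duplicate. Transfer to PVDF and block with 5% skimmed milk.

5. Incubate one membrane overnight at 4°C with mouse anti-3-nitrotyrosine, clone 39B6, at 1:500. Leave the primary off the duplicate. Give both anti-mouse IgG at 1:2000 and develop by chemiluminescence.

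6. Divide the intensity of each whole lane by its GAPDH intensity. Don't swap in protein carbonyls, which can rise with disease without detectably responding to tempol.

7. Inspect the duplicate. The secondary also recognizes the mouse's own IgG, so altered skin blood content is a possible, untested contributor to a dip. If group differences remain without primary, change to a non-mouse antibody.

8. Confirm that diseased saline skin exceeds healthy skin. If it doesn't, fix the assay or model first.

9. Compare tempol with saline. If there is no fall, try other intervals or another assay before judging the drug inactive. If the specific signal falls, keep the 30-minute collection for the rest of your work.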